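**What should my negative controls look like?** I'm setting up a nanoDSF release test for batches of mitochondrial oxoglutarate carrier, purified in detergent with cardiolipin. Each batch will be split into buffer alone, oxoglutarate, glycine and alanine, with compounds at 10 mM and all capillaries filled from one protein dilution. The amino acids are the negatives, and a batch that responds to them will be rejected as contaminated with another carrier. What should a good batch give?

**Best answer:** Differences in detergent carryover often spoil these comparisons, but filling everything from one dilution keeps that constant.

Your test does assume that a compound which isn't a substrate will leave stability untouched. Yet some solutes raise the melting points of proteins with quite different functions. Wherever one of them serves as a blank, a perfectly good sample can appear to have a second specificity.

Here that would make pure oxoglutarate carrier look as though it contained an amino acid carrier. Seeing both negatives move, run after run, would reinforce the impression, and you would throw away sound batches.

Don't count on zero. Glycine and alanine at 10 mM can nonspecifically stabilize detergent-purified mitochondrial carriers by roughly 0.5–1°C. The effect is unexplained and has been examined in only a few carriers, so you need to measure its size in your detergent. A repeatable response to these two similar molecules is not evidence that anything in the tube recognizes them, even if other compounds are inactive.

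Before fixing the specification, test both amino acids and oxoglutarate at 10 and 50 mM on a verified batch and on the phosphate and ADP/ATP carriers, in matched buffer, detergent and lipid. Refer each shift to that protein's own baseline. Oxoglutarate should favour your carrier, whereas nonspecific amino acid shifts should also appear in the others. If they do, drop that rejection rule and assess contamination by mass spectrometry.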